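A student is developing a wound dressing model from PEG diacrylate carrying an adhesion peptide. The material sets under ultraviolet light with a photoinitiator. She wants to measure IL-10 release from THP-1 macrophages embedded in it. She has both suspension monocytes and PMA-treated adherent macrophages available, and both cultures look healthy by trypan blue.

**Which culture should she embed?**

She should embed the monocytes, cure the gel, apply 200 nM PMA for 72 hours, and wash at least twice.

**Why not use the finished macrophages?**

Health before casting does not guarantee survival afterward. Macrophages lifted from plastic can die under polymerization conditions that monocytes withstand, perhaps because they are more sensitive to radicals.

**Can she assume this holds for her dressing?**

No. The support comes from a soft thiol-ene gel, and laboratories report mixed outcomes. She should try both orders, follow live/dead staining for a week, and confirm macrophage markers.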